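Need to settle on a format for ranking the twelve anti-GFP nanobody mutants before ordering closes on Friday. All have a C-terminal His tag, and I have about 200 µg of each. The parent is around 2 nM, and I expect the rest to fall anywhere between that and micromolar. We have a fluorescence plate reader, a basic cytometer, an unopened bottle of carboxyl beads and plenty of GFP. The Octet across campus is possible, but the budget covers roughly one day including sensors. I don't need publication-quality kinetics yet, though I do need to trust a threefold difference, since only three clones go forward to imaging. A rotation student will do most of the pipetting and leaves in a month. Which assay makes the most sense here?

I'd use the Octet. Thirteen proteins fit into a day on an eight-channel instrument, it should resolve threefold differences, and the off-rates will help you choose for imaging.

1. Check whether your GFP has a His tag before ordering. If it doesn't, buy anti-His or Ni-NTA sensors. If it does, cleave it, or lightly biotinylate the GFP for streptavidin sensors and titrate the nanobodies instead.

2. Have the student prepare dilutions beforehand in PBS with 0.1% BSA and 0.02% Tween 20.

3. Load nanobodies at 2 to 5 µg/mL to about 0.5 nm. With GFP as the shared analyte, errors in nanobody concentration won't affect the ranking.

4. Screen at 20 and 500 nM GFP, allowing five minutes for association and ten for dissociation. Include buffer and unloaded sensor references.

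5. Run the best five or six in duplicate at five threefold dilutions around the estimated KD. Run the parent first and last, looking for agreement well within twofold.

If you can't get a booking soon, or expect more mutants, couple an anti-His antibody to your beads, capture each nanobody and titrate untagged GFP from 0.1 nM to 3 µM on the cytometer. Avoid coupling the nanobodies directly with EDC/sulfo-NHS, since even mutants with identical lysines may differ in loading or orientation, making a good binder look weak. Keep GFP in excess over bead sites and compare fitted KDs, since nanobodies can alter GFP brightness. Repeats are cheap, but allow a week or two for setup.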